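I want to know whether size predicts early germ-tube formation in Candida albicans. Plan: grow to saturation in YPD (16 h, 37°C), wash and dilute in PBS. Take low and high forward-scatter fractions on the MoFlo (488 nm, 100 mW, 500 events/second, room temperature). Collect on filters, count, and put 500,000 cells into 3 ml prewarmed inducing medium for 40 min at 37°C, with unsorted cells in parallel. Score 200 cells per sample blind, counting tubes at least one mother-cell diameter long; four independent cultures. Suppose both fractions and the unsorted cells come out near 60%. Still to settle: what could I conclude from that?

A response near 60% leaves room for either fraction to be higher or lower, so the assay is at neither floor nor ceiling. Could sorting have stressed the cells and flattened a difference? Each cell crosses the laser in microseconds, stationary-phase yeast are robust, and appreciable damage should pull both fractions below the unsorted sample. They match it, so that explanation can be dropped.

Four cultures give 800 scored cells per fraction. Counting error alone puts a 95% interval of roughly five percentage points either side of the difference, and variation between cultures may widen it. Report the paired differences with the culture as the replicate, along with the mother-cell diameters seen during scoring, which express the scatter gates in micrometres.

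Conclusion: over the range sorted, size as indexed by forward scatter does not appreciably predict which of these stationary-phase cells will have a tube at least one mother-cell diameter long at 40 minutes. Small and large cells meet that criterion about equally often, although a difference of a few points could be missed.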